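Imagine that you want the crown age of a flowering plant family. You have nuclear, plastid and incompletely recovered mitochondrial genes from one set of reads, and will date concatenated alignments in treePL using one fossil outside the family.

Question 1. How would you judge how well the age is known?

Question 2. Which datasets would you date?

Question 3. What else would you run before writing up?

Answer 1. Most people would look for a consistent topology and a narrow bootstrap interval. Yet in one or more plant families dated this way, both can accompany ages that change by about 15–20 million years on reanalysis. You must vary the analysis itself.

Answer 2. Date each genome alone and, where recovery is incomplete, require roughly 15%, 50% and 80% of genes per sample. In the known case, the first tightening hardly matters, while the second lowers the mitochondrial age by about 30%. Keep all three ages and intervals, since there is no established best filter.

Answer 3. Align a modest gene set with and without a codon-aware method, covering the taxa that define the crown and calibrated nodes. Date both with one topology and identical settings. If the difference exceeds your bootstrap interval, inspect the alignments and try re-dating everything under both. Otherwise keep one. In both cases, vary smoothing and calibration bounds on a single tree. Write up the spread for choices that move the age, or report it as stable to those choices if none does.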